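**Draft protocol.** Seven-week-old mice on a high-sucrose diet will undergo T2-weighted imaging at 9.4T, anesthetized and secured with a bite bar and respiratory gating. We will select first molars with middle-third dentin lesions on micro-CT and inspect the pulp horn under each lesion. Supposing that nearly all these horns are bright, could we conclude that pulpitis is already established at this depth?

**Comments.** Motion would be most readers' first objection, but the bite bar and gating address it.

The weaker point is that the sign will be sought only where disease is expected. Anything that belongs to the normal appearance of that site will then accompany every lesion, and will seem to have been caused by it.

Your sign is horn brightness, and no sound tooth gets a chance to show it. In young rats, nearly all sound molar horns are bright without inflammatory cells, possibly in response to cusp wear, and they look much the same under moderate caries. Whether mice at 9.4T behave likewise needs checking. If they do, you would report almost universal pulpitis from normal anatomy.

So the supposed result would not establish early inflammation. In rats, advancing inflammation enlarges the bright area without detectably raising its peak, and the severe inflammation at an exposure is focally dark. To learn whether that reading transfers, amend the protocol:

1. Scan sound, age-matched mice with identical settings, and map their horn brightness.
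2. If their horns are bright too, report horn-only signal as indistinguishable from normal.
3. Add inner-third and exposed lesions, recording spread and dark zones across adjacent slices.
4. Test your scoring rule on held-out sound teeth, which should come out negative.
5. Stain matched sections for inflammatory cells, and base any claim of early pulpitis on those sections.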